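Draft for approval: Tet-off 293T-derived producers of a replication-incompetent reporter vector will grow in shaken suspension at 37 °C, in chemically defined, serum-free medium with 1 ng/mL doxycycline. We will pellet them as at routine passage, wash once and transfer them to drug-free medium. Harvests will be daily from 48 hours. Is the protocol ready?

Comments: Tetracycline carried in with serum need not concern us, since the medium has none.

A wash just before days of collection does catch the eye, because liquid can strip a poorly bonded layer from its support. Fresh coatings on filtration membranes can peel off in water, probably for lack of close contact. In adherent producers, rinsing tends to make total yield smaller and less consistent, probably by unsettling the monolayer.

That requires an attachment to break, however. These cells grow in suspension and are recovered by centrifugation, so there is no layer to lift. Proceed as drafted:

1. Pellet the cells at the usual passage settings.
2. Wash once in warm, doxycycline-free medium and pellet again.
3. Resuspend in drug-free medium and return to the shaker.
4. Harvest and refeed daily from 48 hours, titering each collection.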